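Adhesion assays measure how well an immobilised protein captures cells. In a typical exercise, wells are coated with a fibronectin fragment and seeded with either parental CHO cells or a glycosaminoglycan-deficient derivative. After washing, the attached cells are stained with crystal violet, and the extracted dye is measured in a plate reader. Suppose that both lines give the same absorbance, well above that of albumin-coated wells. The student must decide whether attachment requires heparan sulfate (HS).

Equal absorbance may mean that the control has failed. HS-positive cells can overrun even an early-passage mutant stock within weeks, and extracted dye cannot reveal which cells attached. On the day of seeding, stain both suspensions with the anti-HS antibody 10E4 and inspect live-cell flow histograms against secondary-only controls. The parent should be positive and the mutant uniformly negative. If the mutant is mixed, subclone at 0.5–1 cell per well, confirm single colonies, and repeat the assay with a clone that stains negative and a positive sibling. Without verified cells, equal adhesion is inconclusive.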